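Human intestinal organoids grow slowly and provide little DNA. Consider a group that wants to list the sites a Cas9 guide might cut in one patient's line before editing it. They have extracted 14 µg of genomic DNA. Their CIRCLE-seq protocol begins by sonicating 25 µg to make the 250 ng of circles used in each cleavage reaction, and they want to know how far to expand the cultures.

Try fragmenting the existing DNA enzymatically before growing more. Scaling up the cultures assumes that circle recovery is fixed near 1%, but it can depend heavily on how the DNA is broken. With enzymes, a few micrograms may supply a whole reaction. Digest 3.5–4 µg in EDTA-free buffer to an average of 300 bp, prepare circles as usual, and divide their mass by the input mass. Each reaction, including controls, needs 250 ng divided by that fraction. Evidence for the gain is limited, so let this pilot decide whether expansion is necessary.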